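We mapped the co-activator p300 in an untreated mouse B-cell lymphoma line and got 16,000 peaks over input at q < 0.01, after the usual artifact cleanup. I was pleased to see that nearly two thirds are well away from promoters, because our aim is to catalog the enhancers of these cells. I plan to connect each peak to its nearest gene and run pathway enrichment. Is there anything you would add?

Add one step first. Get a DNase map of your line, or of primary mouse B cells, and retain a peak only if its strongest 250 bp overlaps a sensitive region. Despite your q-value cutoff, a quarter or more may miss. Such peaks are mainly distal and rarely confirm, so they would give you false enhancers and targets. Set them aside, accepting that a few real sites go too. Support for this rule is still limited, so compare about a dozen random peaks from each group by qPCR in two new ChIPs.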